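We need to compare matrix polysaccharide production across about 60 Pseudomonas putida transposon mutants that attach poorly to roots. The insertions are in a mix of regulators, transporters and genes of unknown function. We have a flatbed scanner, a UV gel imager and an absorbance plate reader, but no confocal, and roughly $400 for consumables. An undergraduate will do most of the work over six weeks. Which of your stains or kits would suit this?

I'd use Congo red plates, read on your scanner, and skip the kits. Congo red, Coomassie Brilliant Blue G, calcofluor white and crystal violet, plus plates, should roughly fit your budget, though borrow any dyes you can.

Pour 1% tryptone, 1% agar at a fixed volume, adding 40 µg/mL Congo red and 20 µg/mL Coomassie after autoclaving. Spot 5 µL of cultures adjusted to OD600 0.5, about nine per plate, with the parent on every plate and a known polysaccharide mutant if you can get one. Grow at 25°C and scan on days 2, 3 and 5 with automatic color correction off. Score redness, wrinkling and diameter from three independent cultures.

Spend the first week on the parent and a few mutants, because some P. putida strains, including KT2440, stain weakly, leaving little room to see a decrease. If yours does, try 20°C, longer growth or another medium. Also try agar with 100 to 200 µg/mL calcofluor on the UV imager, which is better for cellulose and similar beta-linked polymers. Avoid King's B there, since pyoverdine fluoresces.

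Screen in weeks two to four, then confirm the best ten or so chemically, because Congo red also binds proteins and misses some polysaccharides. Scrape growth from dye-free plates into saline, vortex hard, spin, and precipitate the supernatant with three volumes of cold ethanol. Measure sugar by phenol-sulfuric acid at 490 nm against glucose, normalized to cell protein. This needs a fume hood and supervision, and is also your fallback if neither dye works. If a pale hit grows thinly only on Congo red, compare colony counts with and without it, since the dye may inhibit envelope mutants and leave less material to stain.

Run a 96-well attachment assay with 0.1% crystal violet and a swim test in 0.3% agar alongside. Poor root attachment often comes from defects in the LapA adhesin or flagella, so many of your mutants may have normal polysaccharide.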